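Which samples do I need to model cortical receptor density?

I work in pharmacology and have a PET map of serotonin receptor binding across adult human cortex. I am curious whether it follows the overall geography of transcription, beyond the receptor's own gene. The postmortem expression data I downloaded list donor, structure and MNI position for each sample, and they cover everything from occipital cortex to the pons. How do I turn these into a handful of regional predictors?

Most people delete the noncortical rows first, fearing that their distinctive expression will overwhelm the analysis. That sacrifices contrasts which can identify spatial axes only weakly visible in cortex. When the fit is guided by position, those rows can help.

Use the complete table, with one donor correction covering all structures. Set centered expression against standardized (|x|, y, z) in a partial least squares model. Retain as many components as improve held-out coordinate prediction, usually around three, and refit with all rows.

The cortical filter belongs after that fit. Map the cortical samples' scores to the surface by distance weighting, parcellate them exactly as you did the PET data, and estimate binding = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, where each T is a component score.

This ordering can explain myelination and aerobic glycolysis better, but the evidence is slim and may not extend to your receptor. Train a cortex-only version too and bootstrap the R² difference. Before interpreting either, use a spin test and see whether coordinates alone do just as well.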